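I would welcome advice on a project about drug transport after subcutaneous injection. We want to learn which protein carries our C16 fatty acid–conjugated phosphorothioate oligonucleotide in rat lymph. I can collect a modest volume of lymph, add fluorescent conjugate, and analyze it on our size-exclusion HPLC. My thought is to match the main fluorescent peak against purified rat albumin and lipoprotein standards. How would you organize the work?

Above all, set aside enough lymph to remove albumin and add it back. Matching a standard establishes only size. In mouse plasma, a palmitate conjugate of this type can keep its 60–80 kDa peak when albumin is genetically absent. Whether rat lymph has similar stand-ins is something you need to test.

1. Save sample by shortlisting with purified components. Determine Kd, with and without the fatty acid, for albumin, lipoproteins, transferrin and histidine-rich glycoprotein. Divide each one's binding-site concentration in lymph by its Kd for a rough trace-level ranking, and recalculate for depleted lymph.
2. Confirm that depletion leaves no albumin, then run treated and untreated lymph back to back. Include free probe and the unconjugated oligonucleotide.
3. If fluorescence shifts to lipoproteins or free probe, replace the albumin. Reversal points to it as the main carrier.
4. If a bound peak remains at the same size, other proteins can supply it, although albumin may still carry the drug in untreated lymph. Remove and replace your top candidates in turn.

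Describe the peak by size until one of those tests identifies its protein.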